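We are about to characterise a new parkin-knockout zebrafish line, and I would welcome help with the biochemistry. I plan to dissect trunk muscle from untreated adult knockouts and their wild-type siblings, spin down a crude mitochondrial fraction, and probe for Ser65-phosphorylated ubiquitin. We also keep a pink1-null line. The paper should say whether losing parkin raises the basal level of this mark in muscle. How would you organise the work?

A band on a fraction blot is the end product of homogenising, spinning and resuspending, and it reports what is in the final tube. That does not always match the tissue. In young adult Drosophila without parkin, basal pS65-Ub is plentiful in direct lysate, but crude mitochondrial fractions show hardly any increase over controls. Your fish could differ from flies, so make the first experiment a test of the preparation.

Begin by dissecting knockout and sibling muscle in the cold. Mince and mix each sample, then divide it. Fractionate one half as you intended, with protease and phosphatase inhibitors present.

Drop the other half directly into cold RIPA with the same inhibitors. The buffer is 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. A volume of 180 µL serves for 5–20 flies, so try a comparable mass of muscle and adjust as needed. Use 1.4 mm ceramic beads for three bursts of 10 seconds, with cooling pauses. Hold on ice for 10 minutes, centrifuge for 5 minutes at 21,000 × g, and centrifuge the supernatant for 10 minutes more. Prepare pink1-null muscle both ways to verify the signal's identity.

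The essential step is to put 30 µg of each lysate and each fraction on the same membrane and compare them at the same exposure. Work out how far the knockout exceeds its siblings in lysate, then see whether the fractions reproduce that margin.

Fix a little muscle for immunostaining as well. This needs no extraction, and a mitochondrial co-stain will show where the mark sits.

An increase confined to lysate means that your fractions are unsuitable for this measurement. An increase preserved in both clears them for use. No increase in either, or by staining, supports reporting no detectable accumulation. Base the paper's claim on direct muscle lysate, and add fractions only if they pass the comparison.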